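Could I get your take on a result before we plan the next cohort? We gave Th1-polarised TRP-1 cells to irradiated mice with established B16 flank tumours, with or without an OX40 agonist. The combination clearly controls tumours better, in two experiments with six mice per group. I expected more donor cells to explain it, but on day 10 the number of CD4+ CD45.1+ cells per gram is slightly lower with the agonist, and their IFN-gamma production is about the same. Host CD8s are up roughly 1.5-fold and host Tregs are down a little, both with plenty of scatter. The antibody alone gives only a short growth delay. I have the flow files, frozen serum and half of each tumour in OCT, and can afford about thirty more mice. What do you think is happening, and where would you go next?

My best bet is that OX40 makes each donor cell a better killer. OX40 agonism can drive an Eomes- and granzyme B-associated cytotoxic programme in TRP-1 cells, which IFN-gamma staining would miss. Next would be recruitment of tumour-killing myeloid cells, then host CD8s or Treg relief, for which your evidence is thin. Day 10 could also miss an earlier donor peak.

Before using mice, recheck your counts. Activated donors in tumours can be CD4-negative and more cytotoxic, so your gate could miss the best killers. That's uncertain for TRP-1 cells and OX40, so regate both groups on live CD45.1+ singlets, then split by CD4 and compare numbers and IFN-gamma. Use unstimulated samples for counts, since restimulation lowers CD4.

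Then plot total donor numbers against tumour weight and calculate donor to Treg ratios. Stain the OCT sections for CD45.1, granzyme B and MHC II with a melanoma marker such as SOX10, and adjacent sections for CD11b and iNOS. This also shows whether donors penetrate better. Serum is lower priority.

I'd then use eight mice for day 5 to 6 flow, comparing cells with and without agonist for donor numbers, granzyme B, Eomes and myeloid iNOS. Include any CD4-negative donors, confirming they're TCR beta-positive and lack CD8 and other lineage markers. Let that choose the experiment for the remaining 22 or so.

If donors look cytotoxic, compare both treatments on control and CIITA-knockout B16. Losing the agonist benefit would support direct recognition, although five or six per group will reveal only a large effect. Confirm first that the knockout stays MHC II-negative after IFN-gamma.

If donors look unchanged, compare cells alone, the combination, and the combination with either iNOS inhibition or CD8 depletion, whichever the tissue favours.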